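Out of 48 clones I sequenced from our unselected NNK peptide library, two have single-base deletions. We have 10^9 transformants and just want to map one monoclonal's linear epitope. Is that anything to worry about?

No, that's normal for a library made from degenerate oligos, where single-base deletions are a common synthesis error. Two in 48 is about 4%, and even at the pessimistic end of the sampling error you would have over 8 x 10^8 in-frame clones. That is ample, since a linear epitope usually depends on only four to six key residues. Frameshifted clones generally display no peptide and wash away.

I'd go straight to selection:

1. Incubate about 10^11 phage with 10 nM antibody for an hour, then capture on blocked protein G or protein A beads, whichever suits the isotype. Preclearing with beads carrying an isotype-matched antibody removes bead and constant-region binders.
2. Wash eight to ten times with TBS containing 0.1% Tween 20. Elute for ten minutes in 0.2 M glycine at pH 2.2, and neutralize promptly with Tris.
3. Run two or three rounds, dropping to about 1 nM antibody in the last. Further rounds tend to favor fast growers and lose the variety that reveals a motif. Recovery tenfold above an isotype control is a good sign.
4. Test individual clones by phage ELISA, sequence 20 to 40 positives, and align them with each other and the antigen.
5. Confirm the match by competing antigen binding with a synthetic peptide, then use alanine substitutions to identify the essential residues.

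Keep some of each round's output, because deep sequencing an early round can recover the motif if one clone takes over. If you get a clear consensus that doesn't match the antigen, it may mimic a conformational epitope. Check that the antibody binds reduced, denatured antigen on a Western blot, and if it does, try overlapping synthetic peptides spanning the protein.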